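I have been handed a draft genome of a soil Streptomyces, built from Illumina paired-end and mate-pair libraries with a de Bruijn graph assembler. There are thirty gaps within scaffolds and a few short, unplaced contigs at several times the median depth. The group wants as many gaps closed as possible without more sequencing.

Drafts like this arise when reads from several copies of a repeat collapse into one deep contig, leaving a hole at each locus. If that contig's tip runs into one copy's flank, it will disagree with all the others. Demanding end-to-end agreement would then cost me real bridges.

I should first measure how this assembler's contigs overlap. The overlaps may be shorter than a k-mer and could escape a stringent search, but concatenation would still duplicate them.

I will search the gap-facing 1,000 bases of each flank against all contigs with BLASTN, starting above 95% identity and below an E-value of 1e-10, judged on the aligned segment alone. I will keep correctly oriented hits extending into the gap even when a repeat tip hangs loose. There is no established limit on tip length, so I will inspect each one and see whether it matches another gap's flank.

Before building any consensus, I must cut off those tips and retain the unique flank, counting shared bases once. Mate-pair spacing and remapped reads will then test each join.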